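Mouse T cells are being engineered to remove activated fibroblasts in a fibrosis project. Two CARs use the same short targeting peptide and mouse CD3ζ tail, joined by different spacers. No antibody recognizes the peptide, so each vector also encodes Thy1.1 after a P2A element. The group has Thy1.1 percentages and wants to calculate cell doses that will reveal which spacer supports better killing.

Let N be the cell count, f the marker-positive fraction, and r the average CAR protein per marked cell. The total receptor supplied is N × f × r. Matching N × f therefore matches receptor only when r is similar.

Translation yields two separate proteins, each with its own fate. Thus r can approach zero for one construct while Thy1.1 stays bright, imitating a spacer effect. The frequency of this is unknown, so measure r before dosing.

Run equal protein from both cultures and untransduced cells on a reducing gel, and blot with an antibody recognizing cytoplasmic mouse CD3ζ. The native chain appears near 16 kDa. The CAR is a heavier band absent from untransduced cells.

Its unsaturated signal C scales with N × f × r, while the loading-control signal L scales with N. Hence:

Relative r ≈ (C / L) / f.

This rough estimate has no validated cutoff and does not establish surface display. If values are comparable, equalize f with untransduced cells and dose by marker-positive counts. If one band is nearly absent, extra cells cannot compensate. Sequence that plasmid, test it without Thy1.1, and compare spacers in a shared, verified format.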